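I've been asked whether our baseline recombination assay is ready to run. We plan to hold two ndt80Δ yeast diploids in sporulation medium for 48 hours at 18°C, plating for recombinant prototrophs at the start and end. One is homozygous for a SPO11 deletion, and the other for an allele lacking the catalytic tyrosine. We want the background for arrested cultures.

Recombinants left over from mitotic growth are the obvious worry, but the starting plates will account for them.

What makes me pause is the long unobserved interval, in which an early difference could disappear. Small clots injected into a rat's brain circulation block vessels, yet can be gone a day later. With spo11 hypomorphs, it is the defect that fades. Long arrest greatly raises recombination and synapsis in some alleles and hardly affects others, probably because some keep making breaks. To rank those, I'd need Red1-positive NDT80 nuclei at peak prophase.

But catching up that way requires an enzyme that can cut. One of my strains has no Spo11, and the other lacks the residue that attacks DNA, so extra hours cannot add Spo11 breaks. Whatever appears is the background we want. I'll keep the arrest and both platings as written.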